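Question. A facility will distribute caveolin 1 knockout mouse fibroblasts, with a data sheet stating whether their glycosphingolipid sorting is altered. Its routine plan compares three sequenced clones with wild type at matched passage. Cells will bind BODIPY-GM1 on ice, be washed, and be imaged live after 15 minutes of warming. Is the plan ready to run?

Model answer. The sheet will make a general claim from one undemanding condition. Machinery that becomes limiting only when a system is pushed will seem unnecessary in such a test. Thus a peptide that detaches a sodium channel from its anchor does little in resting neurons but reduces conductance after sensitization, probably because extra channels then depend on anchoring.

Here the push would be a sustained lipid supply, and a washed-off pulse provides none. Other routes probably outpace the slowly budding caveolae at first, so the facility could wrongly certify sorting as normal.

The plan needs another arm, because missorting can appear after prolonged excess even when brief uptake looks normal. Load with 5 µM probe for 3 hours at 37 °C, chase for 1 hour, and measure the share of signal in LysoTracker-positive compartments. Retain the 15-minute arm as a control where genotypes should match. As published experience is inconsistent, check every clone and report both conditions.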